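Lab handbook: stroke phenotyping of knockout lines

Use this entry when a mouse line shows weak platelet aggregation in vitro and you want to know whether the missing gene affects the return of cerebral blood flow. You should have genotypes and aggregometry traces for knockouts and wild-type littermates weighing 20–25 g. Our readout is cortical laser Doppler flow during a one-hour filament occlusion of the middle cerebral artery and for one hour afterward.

1. Plan on collagen-coated filaments. With naked nylon, even wild types can recover most of their flow, concealing a protective deletion. Collagen recruits platelets and may leave wild types at just 30–40% of baseline.
2. Cut 20 mm lengths of 6-0 nylon, then heat-blunt, mark and disinfect them. Doing this later could damage the coat.
3. Dip the tips repeatedly into 1 mg/ml fibrillar aggregometry collagen and let them air-dry. Gelatin and soluble collagen may be poorer platelet activators.
4. Weigh twenty before and after coating, seeking a gain near 100 µg, or 5 µg apiece. No standard dip count exists, so record yours and stick to it.
5. Remeasure the tips, store them dry and omit heparin, to preserve fit, coating and clotting.
6. Try coated and equally wide uncoated filaments in wild types first, because the technique has had little validation. Check collagen activity and load if flow rebounds, and use less if mortality is excessive.
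7. Compare genotypes, rejecting perforations and occlusions that never fall below 20% of baseline. Retain animals that simply reperfuse badly, since that is the phenotype being measured.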